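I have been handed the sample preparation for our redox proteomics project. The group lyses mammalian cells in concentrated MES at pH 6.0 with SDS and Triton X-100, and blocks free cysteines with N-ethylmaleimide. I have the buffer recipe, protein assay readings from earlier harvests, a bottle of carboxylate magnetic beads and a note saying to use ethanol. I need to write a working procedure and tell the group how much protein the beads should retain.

This is SP3, and my main decision is whether to touch the pH. My instinct says that negative beads will repel SDS-coated protein, and I remember that some native proteins stay dissolved in plenty of ethanol. Following that instinct, I would forecast losing most of the sample.

But my proteins will be unfolded. Ethanol probably weakens their association with detergent and makes them clump onto the beads, and all that MES should damp the repulsion. Whatever the exact mechanism, this buffer is compatible. I will tell the group to expect roughly 90% retention or higher, and I will stay at pH 6.0, which we chose to protect the thiols anyway.

At lysis I need 100 mM N-ethylmaleimide in everything except the total-thiol controls. It can stay in during binding. I must shear the DNA so that it does not interfere, then give the tubes 30 minutes at 55 °C.

Next I will mix 200 µl of lysate, holding 200 µg of protein, with 40 µl of 50 µg/µl beads for five minutes. Then I add 400 µl of absolute ethanol, shake for another five, and allow two on the magnet. I will set the supernatant aside and do two 80% ethanol washes. Digestion happens on the beads in 50 mM HEPES, pH 7.7, with trypsin and Lys-C each at 1:100 by mass, since the pair misses fewer sites than trypsin alone. I will pool that digest with a second elution.

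To test my forecast, I need supernatant concentration times volume over input mass, read against standards in the same mixture. Anything far beyond 10–20% sends me to the blank, the ethanol, the bead dose and the shearing. I should also warn everyone that getting about half back as peptides can be normal.

I cannot claim that acidity improves binding, and the range of tested materials is narrow. If we go below pH 6.0, I will try a spare sample first.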